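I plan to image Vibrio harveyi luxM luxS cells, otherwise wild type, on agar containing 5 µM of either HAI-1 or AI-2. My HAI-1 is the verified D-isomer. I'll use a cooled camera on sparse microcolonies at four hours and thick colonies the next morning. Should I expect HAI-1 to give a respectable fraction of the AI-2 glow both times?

Most people would first ask about the inactive L-isomer, but your stock rules that out. I'd look at the crowded, unwashed colonies, because products that escape slowly come to govern their surroundings. Oven-dried gypsum crystals end up aligned at the surface but disordered inside, probably because their own released water is trapped and recrystallises the interior.

Your colonies may similarly retain CAI-1, the signal they still make, so that by morning HAI-1 looks stronger than it is.

I suspect your early HAI-1 images will be nearly black. In freshly diluted, mid-exponential broth cultures, it can give just 0.1% of AI-2's light, despite doubling the response to low AI-2. Findings vary between labs, so test this on your agar. Add plates with 0.1 µM AI-2, with and without 0.1 µM HAI-1. If morning colonies shine on HAI-1, check whether a triple synthase mutant needs added CAI-1 to match them.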